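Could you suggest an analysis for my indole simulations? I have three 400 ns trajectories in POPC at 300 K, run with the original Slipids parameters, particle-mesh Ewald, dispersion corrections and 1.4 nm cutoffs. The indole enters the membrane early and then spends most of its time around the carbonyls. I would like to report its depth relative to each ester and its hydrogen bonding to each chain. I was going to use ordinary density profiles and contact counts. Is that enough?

Go ahead with the density profiles, recentering the bilayer in every frame and keeping the two esters as separate groups. The esters become doubtful landmarks with the 2020 Slipids update, which gains better glycerol order in POPC while distorting the upper sn-1 chain and leveling the ester depths. You used the original parameters, which keep sn-1 deeper, so your trajectories need no replacement on that account.

1. Discard the period during which indole is entering and its mean depth is still drifting.
2. Histogram the positions of indole and each ester along the bilayer normal.
3. Report |z(indole)| − |z(ester)| for each chain, measuring z from the bilayer center. A negative value means that indole lies deeper.
4. Count hydrogen bonds from indole to each carbonyl, using the same distance and angle criteria throughout.
5. Estimate uncertainties by block averaging, and check that the three runs agree.

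State the parameter version in your methods. Describe fine contacts with glycerol and the top of sn-2 cautiously, since those segments are modeled imperfectly.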